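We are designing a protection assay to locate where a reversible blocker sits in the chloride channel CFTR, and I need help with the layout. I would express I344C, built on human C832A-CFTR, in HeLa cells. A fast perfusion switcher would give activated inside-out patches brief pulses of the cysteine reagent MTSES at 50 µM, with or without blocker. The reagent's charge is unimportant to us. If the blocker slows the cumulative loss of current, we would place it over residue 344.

What catches my eye is MTSES paired with C832A-CFTR. In inside-out HeLa patches, 50 µM shuts down much of that parent's current for good, without any cysteine at 344. Your decay could therefore include a background reaction, and slowing it would not locate the blocker.

This isn't seen alike in all labs, so start with parent patches. Compare 50 µM MTSES with vehicle, and separately test the positively charged reagent MTSET at 50 µM. Keep ATP at 1 mM, subtract leak, and use the activation, pulses and washes planned for I344C.

If MTSES inhibits strongly, move to MTSET. It still needs a reference, since it raises this parent's current two- to threefold in HeLa patches. I can't say whether your blocker alters that background, so record four groups: parent and mutant, each with and without blocker. Measure current after each wash and plot it against cumulative exposure.

Interpret protection at 344 only if the mutant's response clearly differs from the parent's and the blocker slows that distinct response.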